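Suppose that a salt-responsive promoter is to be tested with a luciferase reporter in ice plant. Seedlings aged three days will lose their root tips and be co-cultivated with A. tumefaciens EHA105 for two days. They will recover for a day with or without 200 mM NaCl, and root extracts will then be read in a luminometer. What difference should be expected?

The design takes the injured organ to be the one that receives the gene. However, an injury may rouse the bacteria while expression arises in whichever tissue is susceptible, an explanation that remains untested. Here the cut is in the root, but EHA105 gives GUS staining chiefly in cotyledons and none in roots. Both sets of extracts will therefore probably read near background, and a responsive promoter could be dismissed as inert.

The extracts should be made from cotyledons, with tip removal retained because it increases the proportion of seedlings that express. Confirm the location by staining whole seedlings given a constitutive, intron-containing GUS. After recovery, excise, blot and freeze the cotyledons from both treatments, leaving out hypocotyls and roots, and report the result as the promoter's salt response in cotyledons.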